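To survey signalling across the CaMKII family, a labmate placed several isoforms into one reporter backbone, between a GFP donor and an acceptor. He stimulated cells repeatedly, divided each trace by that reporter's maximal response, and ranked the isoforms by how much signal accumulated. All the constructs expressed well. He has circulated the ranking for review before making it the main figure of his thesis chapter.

The ranking assumes that every reporter builds a normal holoenzyme. A shared backbone does not guarantee this, since tags at both ends leave α assembled but appear to leave much of β in smaller species. Accumulation relies on subunits phosphorylating their neighbours. A poorly assembled reporter should fade further between stimuli, and dividing by its maximum will not restore the lost buildup.

The priority is fluorescence-detection size-exclusion chromatography. He should transfect separate HEK293 dishes with each reporter and a singly tagged version of its isoform. After two days, he should sonicate in buffered saline, ultracentrifuge, and load the supernatants onto Superose 6, exciting at 475 nm and reading at 507 nm. Holoenzymes will emerge near their reference. The area under later peaks estimates the smaller fraction, and a denaturing gel will reveal any cleavage.

Fluorescence correlation spectroscopy then provides an independent check. The model is G(t) = G(0)/[(1 + t/T)√(1 + (w/z)²t/T)], with lateral and axial focal radii w and z calibrated on beads. The diffusion time T gives D = w²/(8T) under two-photon excitation. Holoenzymes diffuse at around 10 µm²/s and truncated monomers at around 60 µm²/s, though his own assembled and monomeric controls should set the standard. A single fit can conceal mixed sizes. Titrating in untagged subunits by coexpression will probe coassembly.

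Each reporter also needs two mutants. One unable to bind calmodulin should be silent, and one lacking the autophosphorylation site should recover faster than its parent.

Reporters that assemble badly need altered linkers, different tag positions or untagged partners, followed by fresh sizing, imaging and amplitude calibration. Reimaging matters because the effect in living cells is inferred from lysate, and endogenous subunits may soften it. Gaps in the ranking that close after repair were probably artefacts. Until then, the figure ranks reporters, and its legend should say that assembly may contribute.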